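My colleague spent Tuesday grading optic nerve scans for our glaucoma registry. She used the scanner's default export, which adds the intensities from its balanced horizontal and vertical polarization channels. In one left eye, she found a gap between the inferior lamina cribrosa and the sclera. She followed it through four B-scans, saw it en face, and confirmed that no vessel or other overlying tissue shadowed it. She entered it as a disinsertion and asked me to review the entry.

The export adds the intensities of two orthogonal channels, so she was already grading |E1|² + |E2|², a polarization-independent image. That makes her usual checks appropriate.

A gap in this position needs more caution when the scanner detects only one polarization component. Birefringent scleral collagen can then shift light into the undetected component, producing a dark stripe that resembles disinsertion across slices and en face. Such a finding needs polarization-independent confirmation or an explicit caveat.

In her images, light shifted out of one channel is collected by the other, and the total is preserved. That mechanism cannot account for this gap. There is no reason to recall the patient or to add a warning about birefringence.

The remaining concerns are noise and shadowing, and she dealt with both. Continuity through four slices, with a matching en face finding, argues against noise, and she found nothing above the gap that would block the beam. I approved the entry as a focal laminar disinsertion, and she can grade the remaining eyes the same way.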